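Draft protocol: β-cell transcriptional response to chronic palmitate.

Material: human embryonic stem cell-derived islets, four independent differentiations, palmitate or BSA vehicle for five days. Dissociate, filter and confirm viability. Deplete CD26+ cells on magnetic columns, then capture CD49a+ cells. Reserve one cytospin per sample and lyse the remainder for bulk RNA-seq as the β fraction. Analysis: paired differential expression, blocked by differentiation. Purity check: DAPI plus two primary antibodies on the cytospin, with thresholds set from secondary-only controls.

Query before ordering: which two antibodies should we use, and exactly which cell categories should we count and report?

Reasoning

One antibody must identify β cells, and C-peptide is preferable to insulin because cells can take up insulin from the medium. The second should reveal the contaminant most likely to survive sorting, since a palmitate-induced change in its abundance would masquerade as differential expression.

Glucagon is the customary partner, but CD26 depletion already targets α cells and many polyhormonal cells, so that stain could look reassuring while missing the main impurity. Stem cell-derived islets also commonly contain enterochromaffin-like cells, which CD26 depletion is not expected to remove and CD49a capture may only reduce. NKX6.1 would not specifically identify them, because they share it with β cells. Would switching to their marker SLC18A1 be enough? Only if they are the main passengers. CD26 depletion is not aimed at δ cells either, and those would remain anonymous with SLC18A1, just as with glucagon or NKX6.1.

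Which population is captured cannot be worked out from the design. Experimental data on this sort, though still sparse, indicate that somatostatin-producing δ cells can follow β cells into the CD49a fraction and make up something like a sixth of it, as separate cells lacking insulin. Other laboratories have had mixed results, so the carryover must be measured in this line.

The order should therefore be anti-C-peptide and anti-somatostatin, raised in different species. On sparse cytospins, about 500 DAPI-positive cells per sample should be classed as C-peptide only (presumptive β), somatostatin only (δ), double positive (polyhormonal) or double negative (other). Each count is divided by all nuclei, with the first reported as β purity and the second as δ carryover. These should be compared between palmitate and vehicle within each differentiation, since a shift could pass for regulation of genes such as SST and HHEX.

Substantial carryover means describing the sample as β-enriched with δ cells. Enterochromaffin-like cells would fall among the double negatives, and only if that class is large does another aliquot need staining for SLC18A1 and glucagon.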